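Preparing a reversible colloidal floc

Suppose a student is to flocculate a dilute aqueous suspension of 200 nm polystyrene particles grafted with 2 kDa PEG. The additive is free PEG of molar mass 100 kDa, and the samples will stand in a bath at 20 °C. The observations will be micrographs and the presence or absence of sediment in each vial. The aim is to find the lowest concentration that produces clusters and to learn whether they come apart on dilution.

Most people would begin with a few milligrams of polymer per millilitre and a small series around that value, and here that is the right choice. Such a series can fail when the free PEG is short, about 2–8 kDa, because those chains appear to require perhaps 40–50 times as much mass. The free polymer in this exercise is 100 kDa, which clusters these particles at a few mg/mL and causes phase separation at higher doses. The 2 kDa figure describes only the coating.

Begin by dissolving the 100 kDa PEG in water at 12 mg/mL, allowing time for the solution to become uniform. Dilute portions to 2 and 6 mg/mL. Prepare the particles at twice the intended concentration, then mix them 1:1 with water and with each of the three solutions. The vials now contain 0, 1, 3 and 6 mg/mL of free polymer. They also contain equal particle concentrations, which matters because onset depends on that quantity.

Cap the vials and leave them in the bath. Temperature must be controlled, since these flocs redisperse at 40–50 °C and form again at 70–80 °C. Their loss on moderate warming also identifies the room-temperature attraction as depletion, because hydrophobic bridging would grow stronger with heat.

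Inspect each vial for sediment and examine a drop by microscopy, comparing it with the polymer-free sample. Sediment alone can overlook the first clusters. Repeat the observations for up to two weeks, as suspensions containing long chains can take that long to equilibrate.

To test reversibility, dilute a portion of a flocculated sample with water until the polymer is below the clustering concentration, mix gently, and look for the return of single particles. Finally, prepare two or three doses between the highest dispersed sample and the lowest clustered one, and report the lowest that clusters as the onset.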